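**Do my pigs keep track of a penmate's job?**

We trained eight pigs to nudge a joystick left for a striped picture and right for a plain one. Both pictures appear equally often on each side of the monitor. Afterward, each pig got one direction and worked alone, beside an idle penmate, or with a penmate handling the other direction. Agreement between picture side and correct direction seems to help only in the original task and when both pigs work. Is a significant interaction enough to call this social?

No. Your pigs learned that every picture calls for a nudge. If they keep that up with one direction, they get half the compatible trials and half the incompatible trials right. The resulting zero can produce an interaction without any social process. The first step below matters most.

1. Tabulate each pig's absolute accuracy and its response rates to its own picture (H) and the other picture (F). Include the idle and working penmate conditions. With your design, accuracy = (H + 1 − F)/2. Two rates near one mean that the control tells you nothing. Pigs that already withhold selectively need no retraining.
2. Teach the rest go/no-go with pictures in the middle of the monitor. Begin with trials on which errors are impossible, then permit mistakes. Reward correct nudges and correct restraint.
3. Stretch the wait from about one second to the whole test window. Require 80% correct in two successive blocks of 40 trials before each increase.
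4. Start each session with a refresher requiring eight correct out of ten, and verify that H remains clearly above F in the test itself.
5. Run solo sessions with and without rewards for restraint, in counterbalanced order. The rewarded version matches a joint task in which a penmate's success feeds both pigs.
6. Collect the other conditions again and fit a binomial mixed model with compatibility, condition, their interaction and random effects for pig.

If the effect appears alone, it does not require a penmate. A directional nudge is itself spatial and might contribute, so consider a single button, though that explanation is untested. Carryover from the original training is also possible. If the effect stays confined to joint work, add a matched nonsocial control for spatial referencing.

Support for retraining is thin, comes from primates and sits among mixed findings, so check the outcome in your herd. If the control failed and retesting is impossible, say that your data leave co-representation unresolved.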